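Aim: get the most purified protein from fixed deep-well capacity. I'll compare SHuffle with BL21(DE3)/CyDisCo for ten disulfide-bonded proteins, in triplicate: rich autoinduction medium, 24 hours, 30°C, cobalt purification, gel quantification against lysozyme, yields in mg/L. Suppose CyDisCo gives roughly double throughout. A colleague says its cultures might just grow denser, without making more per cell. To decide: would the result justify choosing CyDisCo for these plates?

Purified yield per litre is the product of cell mass per litre, soluble target per unit of cell mass and the fraction recovered. The colleague could be right that the first term explains the whole doubling. However, the limiting resource is well volume, and twice as many equally productive cells still deliver twice the protein per well. Density would undermine the choice only if it could not be reached in the production plates, which is no concern when the comparison uses those plates at their working fill volume and shaking speed.

Between the cell and the eluate, target can remain in inclusion bodies or unbroken cells, leak into the medium, be degraded or escape in the flow-through. With a common purification procedure, these losses properly count against the yield that each system delivers. Incomplete lysis or resin saturation would also tend to penalise the denser, richer sample, shrinking the CyDisCo advantage. Nothing described suggests a twofold handling loss confined to SHuffle.

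At the final step, lysozyme may bind stain differently from each target, making the absolute mg/L values approximate. That factor cancels when the same protein is compared between hosts within the linear staining range. The band also counts soluble misfolded molecules, but reversing the ranking for usable protein would require CyDisCo's correctly folded fraction to be less than half of SHuffle's. That is possible for an individual target, but unlikely across ten when both systems supply disulfide formation and isomerisation.

The result would therefore justify choosing CyDisCo for these plates, with rich autoinduction medium for 24 hours at 30°C. It gives roughly twice the purified protein from the same capacity. Final density measurements could help explain the advantage, but they are not needed for the decision.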